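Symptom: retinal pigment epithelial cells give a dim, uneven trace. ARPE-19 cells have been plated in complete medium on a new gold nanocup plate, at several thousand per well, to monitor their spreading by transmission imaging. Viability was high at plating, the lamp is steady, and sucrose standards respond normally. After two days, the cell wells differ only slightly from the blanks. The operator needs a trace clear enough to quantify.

The sensing zone extends only a tiny distance above the metal, making sparse or weakly adherent cells almost invisible. Waiting for serum proteins to anchor them may not suffice. Treat fresh wells with 50 µL sterile polyethyleneimine (100 µg/mL, 37°C, two hours) to draw cells onto the surface. Wash away the toxic free polymer with two changes of sterile water, record a new baseline in medium, and plate 20,000 cells per well. These are Caco-2 settings with mixed support elsewhere, so verify them against untreated gold and titrate both coating and density.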